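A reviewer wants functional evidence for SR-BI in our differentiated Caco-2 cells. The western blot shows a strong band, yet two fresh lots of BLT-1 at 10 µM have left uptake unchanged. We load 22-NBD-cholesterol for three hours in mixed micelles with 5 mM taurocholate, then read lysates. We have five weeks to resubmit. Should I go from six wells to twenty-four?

What stands out is micellar 22-NBD-cholesterol, which can conceal SR-BI activity at any sample size. Spend those wells comparing it with 21-methylpyrenyl-cholesterol, each with and without BLT-1. Expect pyrene uptake to fall by some 60% or more while NBD stays flat, then power the final experiment on your pyrene data.

Verify that pattern yourself, as experience elsewhere is mixed. Don't describe NBD to the reviewer as passive until you have checked carriers, ezetimibe and SR-BI or NPC1L1 knockdown. Concentrated ezetimibe can suppress its entry into Caco-2, and SR-BI knockout can do so in mouse macrophages.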